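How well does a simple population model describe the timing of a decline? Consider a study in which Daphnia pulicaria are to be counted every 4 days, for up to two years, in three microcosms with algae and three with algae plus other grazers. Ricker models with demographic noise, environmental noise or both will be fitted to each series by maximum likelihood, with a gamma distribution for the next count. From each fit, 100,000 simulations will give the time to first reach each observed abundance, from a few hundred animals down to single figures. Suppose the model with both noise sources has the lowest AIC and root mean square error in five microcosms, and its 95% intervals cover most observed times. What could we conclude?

I first wonder whether a continuous gamma distribution can stand in for whole animals. Rounding changes a count by at most half an animal, whereas demographic fluctuations are roughly ten animals at an abundance of a hundred and two or three at an abundance of five to ten. That noise should swamp lattice effects over nearly all the range. Discreteness would matter for the last one or two animals and for defining zero, but the targets here are observed abundances down to single figures, so I don't expect it to change the result.

Next I consider what the agreement tests. Each model is fitted to the same series whose decline it then describes, and successive first-passage times share one trajectory, so they aren't independent successes. Wide intervals can also cover observations easily, and 100,000 simulations only reduce simulation error. Still, the likelihood fits four-day transitions, and reproducing the timing of a long decline is a further check that the model could fail. Its lower root mean square error, alongside an AIC that penalises the extra parameter, suggests more than simply wider intervals. This limits the claim to description without overturning it.

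Finally, the environmental term can absorb changing food, competitors, age structure and counting error. That could be a considerable share of it, so I wouldn't read it as a measurement of external fluctuations, though it can still summarise the variability usefully.

I would conclude that a Ricker model with both demographic and environmental noise is the best of the three candidates in five of six microcosms, and describes the timing of their declines reasonably well within its stated uncertainty. Since those five must include both community types, it can do so without explicitly modelling the other grazers. That doesn't show that the grazers have no effect, and forecasting new declines or the loss of the last animal would need separate validation.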